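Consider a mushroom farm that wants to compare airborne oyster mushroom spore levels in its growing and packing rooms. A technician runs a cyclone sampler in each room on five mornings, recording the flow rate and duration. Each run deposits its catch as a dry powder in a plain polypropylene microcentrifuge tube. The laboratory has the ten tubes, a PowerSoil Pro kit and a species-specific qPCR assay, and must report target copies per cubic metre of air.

Suspend each catch in lysis buffer and extract it by the ordinary kit protocol. These samples need no special recovery procedure.

Extra care is needed when spores are stuck to adhesive film. Soaking such film in acetone or ethanol and extracting the evaporated liquid can forfeit the whole qPCR signal, so the film itself belongs in the bead tube, provided its glue survives beating. The farm's cyclone, however, delivers loose powder into an uncoated tube. There is no glue from which to free the spores, and they can simply be pipetted.

1. Spin each collection tube briefly before opening it, so that powder does not escape from the lid.
2. Add 800 µL of lysis buffer, vortex and rinse the walls. Transfer the entire suspension, including any sediment, to a bead tube.
3. Beat and purify as the manufacturer directs, and record the elution volume. Process an unused collection tube and a reagent blank in the same batch, with a known spore suspension as a positive control.
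4. Amplify the extracts beside a tenfold series of standards. Include a dilution of each extract to check for inhibition by dust.
5. Fit Cq = m × log10(copies) + b, and obtain the efficiency from E = 10^(−1/m) − 1.
6. Calculate the copies in each extract as 10^((Cq − b)/m) × elution volume / template volume, allowing for any dilution.
7. Divide by the air volume in cubic metres, which is the flow in litres per minute multiplied by the minutes sampled and divided by 1,000.

Compare the rooms morning by morning, treating each sampler run as one observation. Keep the results in copies unless the assay has been calibrated against counted spores, since one spore may carry many copies of the target.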